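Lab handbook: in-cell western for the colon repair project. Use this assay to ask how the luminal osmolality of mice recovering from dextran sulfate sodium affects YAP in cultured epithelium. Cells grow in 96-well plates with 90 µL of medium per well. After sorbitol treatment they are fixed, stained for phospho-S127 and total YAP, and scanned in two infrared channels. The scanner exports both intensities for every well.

1. Add 10 µL of 1 M sorbitol, prepared in medium, to each test well. The resulting 0.1 M reproduces the extra 100 mOsm/kg or so present early in repair. This choice matters most, since typical stress protocols use at least 0.2 M, which increases YAP phosphorylation, while 0.1 M reduces it.

2. Give control wells 10 µL of medium, because handling and fresh serum can affect YAP.

3. Fix at 20 minutes and divide phospho-S127 by total YAP. Longer exposures need separate validation.

4. Include columns at 0, 0.05, 0.1, 0.2 and 0.4 M with equal seeding and final volumes. Experience elsewhere is mixed, so each line must be checked. The switch probably falls between 0.1 and 0.2 M.

5. If the assay window is narrow, add replicates. Doubling the sorbitol could invert the signal.

6. Measure CTGF and CYR61 RNA on a sister plate, since activated YAP should increase both.

7. Validate with OXSR1 knockout, which should eliminate the dip and the induction. NLK knockdown should preserve the dip, as NLK's role appears to belong to stronger stress.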